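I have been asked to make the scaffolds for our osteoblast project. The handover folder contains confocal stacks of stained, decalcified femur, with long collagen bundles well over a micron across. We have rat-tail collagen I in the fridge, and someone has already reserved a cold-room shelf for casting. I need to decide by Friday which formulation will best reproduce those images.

Those micron-scale bundles tell me I need crowding, since casting at 4 °C will probably undershoot. I'll use 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, approximately 200 mg/mL final. That means one part 400 mg/mL PEG in PBS to one part neutralized 2.25 mg/mL collagen, an hour at 37 °C, then two PBS washes. I shouldn't substitute heavier PEG, which at that occupancy shortens and thins fibers, maybe through viscosity. Omitting PEG would give the finest mesh. Support for this is limited, so I'll measure a pilot against the femur stacks.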